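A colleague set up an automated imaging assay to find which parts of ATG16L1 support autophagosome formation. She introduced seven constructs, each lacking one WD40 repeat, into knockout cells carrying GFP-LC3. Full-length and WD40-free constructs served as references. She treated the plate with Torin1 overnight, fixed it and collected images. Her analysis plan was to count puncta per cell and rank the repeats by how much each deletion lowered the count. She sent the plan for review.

The ranking would mislead, because autophagosomal puncta need lipidated LC3. Any missing repeat breaks the propeller and should nearly eliminate lipidation, doing more damage than whole-domain removal. Even the retained FIP200 site may stop binding. Drop the ranking, and image expression-matched stable lines at 0, 1, 3, 6, 12 and 24 hours, with and without bafilomycin, beside knockout cells. The WD40-free reference may lag by hours yet catch up overnight. Its basal turnover may also be low, so compare long-lived protein degradation in untreated lines. Findings differ among laboratories, so confirm both defects locally.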